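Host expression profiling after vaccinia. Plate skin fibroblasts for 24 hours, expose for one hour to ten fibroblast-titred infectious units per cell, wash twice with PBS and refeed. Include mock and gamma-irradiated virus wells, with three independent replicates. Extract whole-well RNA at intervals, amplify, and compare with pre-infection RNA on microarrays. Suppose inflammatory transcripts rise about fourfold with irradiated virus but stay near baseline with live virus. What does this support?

Let's follow a fibroblast through this. It has had a day to attach, then spends an hour with about ten infectious units per cell, titred on its own cell type. Could it escape infection? With random exposure, the uninfected fraction is e to the minus ten, or about 0.005%. Even if short adsorption cuts the effective dose to three, we still infect about 95%. To flatten a fourfold response by dilution, we would need most cells to escape. Any bystanders responding to their neighbours would also tend to raise inflammatory transcripts, so escape explains this pattern poorly.

Next our cell gets two washes and fresh medium. Fibroblasts respond briskly to serum and handling, and that can raise inflammatory transcripts relative to the pre-infection sample. But the live-virus cells get the same treatment, and the mock wells show us its size at each time. We just read the fourfold rise against those mocks.

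Now the paths separate. A cell given irradiated virus senses incoming particles, while the damaged genomes produce little viral protein. A cell given live virus meets comparable particles, but within the first hours it is making viral inhibitors of NF-κB and interferon signalling. As infection proceeds, host transcription falls, host messages decay, and viral RNA takes a growing share of what we amplify. Could this general shutoff contribute to the flat signal? It could, particularly late, and array normalization can hide a global loss. That affects which mechanism we name, but it is still an action of the live virus. Early samples with stable housekeeping transcripts would favour selective inhibition.

So, with mocks near baseline, we have support for the straightforward reading: fibroblasts can detect vaccinia particles, and live virus actively prevents the inflammatory transcripts from accumulating, most likely through viral gene expression. The result does not identify the responsible proteins or, by itself, apportion the effect between signalling blockade and host shutoff.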